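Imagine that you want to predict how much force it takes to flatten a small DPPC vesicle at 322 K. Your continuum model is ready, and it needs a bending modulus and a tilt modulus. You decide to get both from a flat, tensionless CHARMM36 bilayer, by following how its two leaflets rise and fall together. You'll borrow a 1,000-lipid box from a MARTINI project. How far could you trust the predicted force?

That force inherits the errors in your moduli, so let's see what supports them. You calculate the cross-spectrum of the leaflet heights, C(q) = Re⟨h₊(q)h₋(q)*⟩, and fit L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴]. Besides the two moduli, you're fitting qd, the wavevector where the leaflets part company, and you may use only q below 0.9qd.

Now, qd is about a quarter lower in CHARMM36 than in MARTINI. You might suspect the less flexible coarse-grained tails, though packing, thickness fluctuations and a trade-off within the fit are suspects too.

Your box side L is about 17.7 nm. The allowed magnitudes, (2π/L)√(i² + j²) with integer i and j, begin 0.35, 0.50, 0.71 and 0.79 nm⁻¹. With a cutoff near 0.74, you have three points for three unknowns. Run for a year and you'll still have three.

So confirm the count on an atomistic pilot. If it's under four, my opening bet would be 1,800 lipids. Refit across time blocks and cutoffs, see that the errors shrink, and hold off on the vesicle calculation until both moduli stay put.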